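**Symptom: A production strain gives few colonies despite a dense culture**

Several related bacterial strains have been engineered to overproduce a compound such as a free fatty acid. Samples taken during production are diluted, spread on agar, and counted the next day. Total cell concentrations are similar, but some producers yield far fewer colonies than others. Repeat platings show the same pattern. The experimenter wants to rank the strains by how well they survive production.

**Possible cause.** Some survivors may not have formed visible colonies yet. Product stress can spread colony appearance over about five days, probably because injured cells resume growth after varying delays. At any reading:

observed count = final count × fraction already visible

That fraction can differ sharply between close relatives. Giving all plates the same short incubation therefore confuses speed of recovery with survival, and repeating the experiment repeats the error. A slow strain may prove much more viable than a fast one, or it may really be dying.

**Remedy.** Follow every strain to its own plateau.

1. Plate independent cultures on nonselective agar, with an inactive-enzyme control and blank plates. Retain several dilutions, because nearly empty plates may become countable. Replate if the originals were discarded.
2. After one night at 37°C, mark each colony and record a provisional total. Widely varying colony sizes are a warning sign.
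3. Hold all plates at room temperature, protected from drying, and mark additions every day. Schedule five days or more.
4. End only when each strain has shown no additions on two successive days. This step matters most.
5. Select plates with roughly 30–300 final colonies. Divide the count by both the plated volume in mL and the fractional dilution to get CFU/mL.
6. Divide by total cells/mL from flow cytometry and rank on this culturable fraction. List days to plateau alongside it.

**Verification.** Blanks should remain clear, and the control should approach one CFU per cell. Calculate overnight count / final count for each strain, and trust early comparisons only where those ratios are similar. A stain such as SYTOX Green adds information but cannot substitute for plating, since intact cells may never form colonies.

**Caution.** The five-day guide rests on limited evidence. Determine the endpoint afresh whenever the construct or culture age changes.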